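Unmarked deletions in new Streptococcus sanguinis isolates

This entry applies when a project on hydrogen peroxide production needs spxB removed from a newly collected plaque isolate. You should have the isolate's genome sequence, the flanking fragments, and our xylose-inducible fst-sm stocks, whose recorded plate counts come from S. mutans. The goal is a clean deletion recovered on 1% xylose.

1. Sequence each entire cassette, because a single repressor substitution can change selection a thousandfold in some streptococci while making no difference in S. mutans.
2. Insert variants side by side at spxB in your isolate, since both host and site matter. Prioritize XylR(A7T), although its advantage over A7S in this species rests on one strain.
3. Divide CFU/mL without xylose by CFU/mL with xylose for several clones. Require at least 1,000 and normal uninduced growth, because leakiness favors suppressors.
4. If the ratio approaches one, change variants. Complete failure is possible, and extra screening is impractical.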